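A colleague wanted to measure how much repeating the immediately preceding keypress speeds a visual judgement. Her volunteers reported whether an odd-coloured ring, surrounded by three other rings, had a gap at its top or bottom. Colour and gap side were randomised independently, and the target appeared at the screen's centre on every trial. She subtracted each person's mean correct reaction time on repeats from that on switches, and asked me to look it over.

Comparing each trial with its predecessor is standard, but it can mislead when used to claim that priming stays at one position, since transfer elsewhere may emerge only two or more trials later. Such a claim requires several lags and a comparison of graded, complete and absent transfer.

Here the target never moves, so there is no transfer between positions to miss. Her subtraction measures the immediate benefit she asked about. She should keep it, and report the mean across volunteers with its confidence interval.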